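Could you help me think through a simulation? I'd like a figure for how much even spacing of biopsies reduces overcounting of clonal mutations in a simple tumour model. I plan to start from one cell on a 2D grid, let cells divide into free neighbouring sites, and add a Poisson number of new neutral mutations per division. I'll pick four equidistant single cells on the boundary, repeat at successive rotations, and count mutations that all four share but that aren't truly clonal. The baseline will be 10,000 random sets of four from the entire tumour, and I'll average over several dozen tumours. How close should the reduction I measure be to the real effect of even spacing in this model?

Let's draw the tumour as a disc. Cells divide only into free sites, so growth happens at the rim and early lineages leave wedges running outwards. We overcount whenever all four cells fall within a lineage that doesn't include the whole tumour. If that lineage holds a fraction f of the cells, four random picks land in it with probability about f to the fourth power. Four evenly spaced picks can do so only if its wedge covers more than three quarters of the rim. For ideal wedges, f = 0.6 gives us 13% against zero, and f = 0.8 gives 41% against 20%.

We might worry that we've changed two things, since the spaced cells all come from the edge while the baseline includes the interior. Edge cells have been through more divisions and carry more mutations. However, those late mutations occupy narrow patches and almost never appear in all four samples. Our error comes from the first few divisions, so what matters is whether those early lineages hold very different shares of the rim and the disc.

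Mostly they won't. Wedge boundaries wander, but the expanding circumference outpaces that wandering, so their angles largely settle while the tumour is small. Also, three quarters of our random cells lie beyond half the radius, where the pattern already resembles the rim. An early lineage can get buried, leaving mutations that cover the entire edge without being clonal. But it usually occupies so few cells that random sets miss it too, and both schemes make the same error.

So, for tumours of thousands of cells or more, we should measure a reduction close to the real effect of even spacing in this model, with edge location contributing little and perhaps slightly understating the benefit. We can run the comparison as planned.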